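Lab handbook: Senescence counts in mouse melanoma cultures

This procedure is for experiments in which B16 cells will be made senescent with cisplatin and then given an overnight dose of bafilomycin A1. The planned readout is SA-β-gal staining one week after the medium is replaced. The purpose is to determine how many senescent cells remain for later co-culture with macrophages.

1. Include senescent wells without bafilomycin. In doxorubicin-treated HCT116 cells, a 24-hour, 10 nM pulse nearly eliminates staining a week later while enlarged, polyploid cells persist. B16 cells may or may not behave similarly.
2. Stain both groups at washout and day seven, and measure cell number, size, DNA content and EdU uptake, because color alone cannot show that cells have gone.
3. Keep SA-β-gal if large, EdU-negative cells still stain. If they persist unstained while the controls stay blue, drop it as a requirement and do not record them as eliminated.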